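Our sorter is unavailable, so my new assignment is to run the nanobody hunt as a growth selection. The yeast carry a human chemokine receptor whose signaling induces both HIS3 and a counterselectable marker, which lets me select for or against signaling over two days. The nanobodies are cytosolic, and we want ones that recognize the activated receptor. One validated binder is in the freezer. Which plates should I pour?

Before choosing plates, I must find out which way the validated binder moves signaling. I will express it and an irrelevant nanobody from the library vector, titrate agonist, and compare background-subtracted growth at zero and maximal agonist, under conditions where growth is not saturated.

Selecting against signaling sounds right for something that competes with G protein. However, output is roughly surface receptor multiplied by signaling per receptor, and two days leaves ample time for a stabilizer to help more receptor reach the surface. Agonist-driven transcription can increase twofold to more than tenfold while basal activity stays put. Counterselection would then kill my best clones.

If the binder enhances, I will select for growth with agonist at a stringency that favors it over the control, then remove clones that signal without agonist. If it inhibits, as happens with some receptors, I will counterselect.

Enhancement is known from very few binders, and chaperoning is an inference. I will therefore retransform hits and check surface receptor, an unrelated receptor, and agonist affinity.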